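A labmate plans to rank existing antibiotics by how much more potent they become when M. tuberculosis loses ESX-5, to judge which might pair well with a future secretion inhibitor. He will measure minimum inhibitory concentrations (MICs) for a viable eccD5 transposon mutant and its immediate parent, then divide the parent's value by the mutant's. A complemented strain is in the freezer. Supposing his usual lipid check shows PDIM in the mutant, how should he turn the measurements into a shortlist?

His ratio captures every difference between the two strains, including any unrelated to eccD5. Viable ESX-5 core mutants can be hypersensitive to ampicillin plus clavulanic acid, even after complementation, while still making PDIM. He could therefore shortlist drugs that merely exploit a background defect. The evidence is sparse and comes from CDC1551 transposon mutants, so he should test his own strains first.

1. Thaw the complemented strain and verify that it has regained ESX-5 secretion, for example of PE_PGRS proteins.
2. Grow it, the mutant and the parent to an OD600 of 1.0, along with a known leaky control.
3. Spot 5 µl of each, undiluted and diluted 10-fold and 100-fold, on 7H10 with and without ampicillin and clavulanic acid at 30 µg/ml each. Ampicillin alone is inadequate because the native beta-lactamase could mask a leak.
4. Incubate triplicate plates. The parent should tolerate the drugs, and the leaky control should not.
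5. Read the three strains together. If all are tolerant, confirm that eccD5 is inactive. If the mutant alone is hypersensitive, attribute that to the mutation. If the complemented strain is hypersensitive too, treat the background as defective.
6. Do not assume that such a defect is an outer membrane leak, since altered peptidoglycan or beta-lactamase activity could look the same. If the interpretation depends on a leak, measure ethidium bromide uptake. A starting recipe from M. marinum is 20 µM for 60 minutes at room temperature, followed by flow cytometry. Uptake above the parent's supports a leak, and normal uptake leaves the cause unresolved.
7. Measure MICs in all three strains. For each antibiotic, divide the complemented strain's MIC by the mutant's to obtain the shift that restoring eccD5 reverses.

If the complemented strain passes the plates, he should shortlist drugs with reproducible, reversible shifts. If it fails, he should sequence or rebuild the mutant, keep the ranking provisional, and exclude every shift that complementation does not reverse.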